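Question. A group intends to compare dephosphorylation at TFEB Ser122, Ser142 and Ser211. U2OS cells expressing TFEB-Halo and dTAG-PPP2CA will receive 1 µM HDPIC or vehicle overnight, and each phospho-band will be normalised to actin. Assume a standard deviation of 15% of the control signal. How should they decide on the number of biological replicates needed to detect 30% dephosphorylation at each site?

Model answer. A power calculation is useful only if the measured quantity represents the intended effect. This one treats the substrate's level as fixed, although the treatment reacts directly with the substrate. If that lowers its level, every modification appears to decline together, and replication merely makes the bias more precise.

Chloroalkane bridges such as HDPIC do deplete TFEB-Halo, leaving a fainter, unshifted band. Instability after covalent labelling is one unconfirmed explanation. Losing 30% of the protein would meet the group's criterion at all three serines, and they would report a broadly acting phosphatase without evidence that it had acted.

The replicate number should therefore come from a pilot that validates the tags and compound. They should titrate the bridge in matched active, H118Q and dTAG-only lines, measuring the full TFEB smear relative to actin. Fading without dephosphorylation calls for bromoTAG in place of Halo, bridged to dTAG by non-covalent BDPIC, which supports rapid dephosphorylation by this same enzyme. After confirming an activity-dependent response at 100 nM for two hours, they should estimate the variance of each site's phospho-to-total ratio and calculate replicates from the noisiest site.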